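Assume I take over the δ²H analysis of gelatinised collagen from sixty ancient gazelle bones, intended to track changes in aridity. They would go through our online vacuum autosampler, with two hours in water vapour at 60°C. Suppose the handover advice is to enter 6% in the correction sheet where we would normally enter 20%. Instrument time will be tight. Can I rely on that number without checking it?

No, I can't. The advice has a sound basis: with this treatment, ancient bone gelatin shows roughly 6% exchangeable hydrogen, far short of the traditional figure. But labs don't all get the same answer, and samples span about 5–10% anyway. Typing in 6% would just be borrowing a different constant. Nor is it proven that 6% represents every site able to exchange.

So I need two aliquots per gazelle, equilibrated with waters some 1000‰ apart and kept from air until analysis. Their separation, divided by the waters' separation and by my stated fractionation factor α, gives f. I then subtract f × [α(δwater + 1000) − 1000] from the reading and divide by 1 − f.

Before the main batch, I'll run three collagens in replicate at both two hours and a longer time, drying them identically. Agreement in f and corrected δ²H lets me keep the quick schedule. If f grows, I'll first try more time for samples and standards until it flattens. I'm booking enough instrument time for pairs, and each gazelle gets its own fraction.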